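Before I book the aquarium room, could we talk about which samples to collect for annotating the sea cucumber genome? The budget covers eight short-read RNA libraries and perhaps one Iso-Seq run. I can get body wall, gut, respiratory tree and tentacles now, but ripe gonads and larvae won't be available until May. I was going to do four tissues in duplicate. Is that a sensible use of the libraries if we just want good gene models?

I'd use the eight libraries for eight different samples. Duplicates help with measuring expression, but gene models benefit more from variety, and gonads and larvae will express many genes that your four adult tissues miss.

1. Collect body wall, gut, respiratory tree and tentacles now, for one library each. Include some radial nerve and longitudinal muscle with the body wall.
2. Save four libraries for May, covering ovary, testis, pooled embryos and pooled larval stages, ideally through metamorphosis.
3. Hold the Iso-Seq run until then, and pool roughly equal amounts of your best RNA from all eight samples.

Ask for stranded, poly(A)-selected libraries with 150 bp paired reads, at about 40 to 50 million pairs each. A microgram of DNase-treated RNA per sample is usually plenty. Keep a separate aliquot for Iso-Seq, aiming for a RIN of 8 or better.

Take the adult tissues from the genome animal if possible, or from one animal of the same population, since sea cucumbers are highly polymorphic. Hold it without food for two or three days to clear the gut, and have spares in case it eviscerates. Rinse the tissues, snap-freeze several small pieces of each and store them at minus 80 °C. Try a body wall extraction straight away, because its collagen and polysaccharides make it the awkward one. Grinding in liquid nitrogen, followed by TRIzol and a column cleanup, is a good starting point.

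You can build a draft annotation with BRAKER3 from the first four libraries plus metazoan proteins, then rerun it with everything. If the final version is needed before May, use the spare libraries on nerve ring, coelomocytes, tube feet and regenerating gut or immature gonad, and run Iso-Seq on the adult pool.

Otherwise, book the room for May as well, allowing a few weeks for larval rearing.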